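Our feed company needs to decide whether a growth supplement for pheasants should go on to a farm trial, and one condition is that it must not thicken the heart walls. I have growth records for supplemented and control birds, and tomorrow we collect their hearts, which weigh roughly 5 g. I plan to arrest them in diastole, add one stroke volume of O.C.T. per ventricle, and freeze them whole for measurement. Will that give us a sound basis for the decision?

Halve that fill first. One stroke volume seems cautious, yet it can split the right ventricular wall during freezing, probably as the medium expands, leaving your decision to rest on whichever hearts survive.

Weigh each heart and inject 0.0875 × M^1.05 mL per ventricle, with M in grams. For 5 g, this is about 0.47 mL, enough to outline the chambers.

The evidence for exactly one half is thin, so section some frozen spares and go lower if you find tears. Apply the same fraction to both diets, and judge the supplement using intact hearts only.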